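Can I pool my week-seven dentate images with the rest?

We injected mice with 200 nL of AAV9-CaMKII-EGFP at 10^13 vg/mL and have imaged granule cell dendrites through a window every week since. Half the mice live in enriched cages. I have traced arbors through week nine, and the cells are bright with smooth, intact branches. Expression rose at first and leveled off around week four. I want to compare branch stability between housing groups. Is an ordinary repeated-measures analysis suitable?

Best answer: Images like these arise when EGFP fills the cytoplasm and outlines the dendrites. Brightness climbs while the protein accumulates and then levels off, just as you describe.

There is a situation in which week seven in the dentate deserves suspicion. When granule cells strongly express a slow viral calcium indicator, such as GCaMP6s or jGCaMP8s, mice can develop generalized seizures, typically six to eight weeks after injection. Calcium buffering may be responsible. For that kind of experiment, you would favor GCaMP6f and the lowest usable dose, even at the cost of sensitivity.

Your construct is plain EGFP, though. It has no calcium-binding sensor domain, and the vector and promoter alone do not account for those seizures. You therefore have no reason on that score to discard a time point, change virus or add EEG.

Go ahead with the usual analysis, including week seven. Trace blind to housing, check that the same branches are visible across sessions, and fit housing, time and their interaction, with cells nested within mice. Treat the mouse as the independent unit.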